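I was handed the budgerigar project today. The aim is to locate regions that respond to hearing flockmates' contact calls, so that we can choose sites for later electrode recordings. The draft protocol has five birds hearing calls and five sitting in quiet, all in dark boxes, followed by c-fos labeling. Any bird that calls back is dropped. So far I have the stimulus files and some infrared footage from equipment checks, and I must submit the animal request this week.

What will a budgerigar do on hearing its flock? It may well climb and flap without calling. Movement induces activity genes near the vocal nuclei, so I could end up aiming electrodes at movement areas. Darkness won't guarantee stillness.

What I really need is five awake, silent, motionless birds per group. I'll film pilot playbacks, estimate the qualifying fraction p, and request 5/p. Losing half would mean ten for playback, but that is a shaky guess borrowed from zebra finches.

The footage has to decide inclusion. I'll get steps, hops and wing movements tallied blind, covering the session and the previous hour. Lacking an established limit, I'll fix one from resting controls before looking at tissue. It applies to controls too, since their own rustling stimulates hearing.

I'll pick targets where still listeners exceed still controls, even if movement also activates them. Movers get processed as their own group, and I'll report how many there were, since I may be selecting unresponsive birds. Cerebellar induction in a supposedly still bird sends me back to the footage.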